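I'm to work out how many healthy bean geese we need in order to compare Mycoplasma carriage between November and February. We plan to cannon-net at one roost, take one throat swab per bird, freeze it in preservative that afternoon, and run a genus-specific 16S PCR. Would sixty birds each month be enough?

Decay of DNA in the field would be the usual worry, but preservative and same-day freezing cover that.

What my calculation really assumes is that one spot on the body speaks for the whole bird. A test can only find what the sample touched, so when an organism lives elsewhere, carriers get scored as clear, and adding animals just repeats the mistake.

Throat swabbing comes from poultry airway infections, whereas goose mycoplasmas favour the cloaca and reproductive tract, in healthy wild birds too. Sixty throats might give me two or three positives each month. I'd probably miss nine carriers in ten and report that carriage is rare all winter.

So I'll make the one swab cloacal before settling numbers: a sterile synthetic tip, 1–2 cm into the vent, rotated against the lining. The PCR gets an internal amplification control for faecal inhibition. Something like three quarters may be positive, but the evidence is thin and mostly from dead birds. I'll calculate sample sizes for cloacal rates from a half upwards, then revise them after November's catch.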